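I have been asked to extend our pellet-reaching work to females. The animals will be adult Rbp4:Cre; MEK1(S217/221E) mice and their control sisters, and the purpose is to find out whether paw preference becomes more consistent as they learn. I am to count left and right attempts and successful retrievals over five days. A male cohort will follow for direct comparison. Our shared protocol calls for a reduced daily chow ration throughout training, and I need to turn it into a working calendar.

The ration needs attention before the calendar does. Males of this cross can sicken and die under normal mild restriction. That knowledge is only anecdotal, but the outcome is serious enough to plan around. I also cannot think of these as purely cortical mutants, because Rbp4:Cre recombines in the liver and the cross has enlarged livers. Whether the liver, or some other Cre-expressing tissue, explains the deaths is an open question.

The restriction experience covers males alone, so I cannot say whether females share the risk. I will have to watch them. In any case, the males will need a brief fast, and a direct comparison requires the same schedule in both sexes. Simply keeping the ration and enforcing a 90% weight limit would mean trusting a safeguard that nobody has validated for this cross.

My order of work will be this.

1. I will log weight, condition and survival in freely fed mutants and sisters at testing age. Otherwise I could mistake an existing illness for an effect of fasting.
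2. I will settle humane endpoints with our veterinarian before any food comes out.
3. I will take food from healthy mice 2 hours before one 5-minute reaching session per day, and put it back afterward. Every group gets the same treatment.
4. I will check weights, coats, posture and attempt counts daily. Paw preference is hard to estimate from a handful of reaches, so I may extend the fast for everyone, up to 4 hours.

A 2-4 hour fast is enough for mutant and control males to learn within five days. I cannot claim that it saves lives, so the health checks will run to the end.

If any mutants become unwell, even during free feeding, I will stop fasting them and discuss local viral targeting. For now, the calendar gets a baseline observation period followed by 2-hour fasts, and the reduced ration comes out.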